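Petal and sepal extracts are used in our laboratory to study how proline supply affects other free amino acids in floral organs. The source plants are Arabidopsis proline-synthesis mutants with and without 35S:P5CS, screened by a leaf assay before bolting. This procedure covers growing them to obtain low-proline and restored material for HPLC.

The usual practice is to avoid stress and discard silenced lines, but 35S:P5CS may fade in every line at flowering.

1. Irrigate with 100 mM NaCl twice weekly from first flowering until collection, since this can restore floral proline without obvious further pollen damage.
2. Treat untransformed mutants identically, because salt itself alters metabolism. Keep unsalted sets and wild type as references.
3. Measure proline in the dissected organs, since evidence is slim and whole-flower recovery may not extend to each. Accept material clearly above salted mutants and near unsalted wild type.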